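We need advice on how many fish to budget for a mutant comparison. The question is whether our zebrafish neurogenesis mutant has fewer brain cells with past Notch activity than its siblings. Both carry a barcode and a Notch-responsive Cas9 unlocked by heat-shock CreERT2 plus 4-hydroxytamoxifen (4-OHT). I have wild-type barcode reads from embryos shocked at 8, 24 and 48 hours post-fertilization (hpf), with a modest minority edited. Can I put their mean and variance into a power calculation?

Fix the induction before estimating sample size. Your present mean and variance may largely describe how many cells lost the stop cassette. Each shock probably supplies CreERT2 only briefly, and three distant shocks do little more than one. Expect around a fifth of brain barcodes to be edited that way, against perhaps four fifths with frequent mild pulses. Weak induction shrinks the absolute difference you are trying to detect.

Run a new pilot with both genotypes.

1. Shock at 8 hpf for 35 minutes at 37°C, and hold overnight at 28.5°C in 10 µM 4-OHT.
2. At 24 hpf, transfer each barcode carrier to its own PCR tube containing 100 µl of embryo medium with 10 µM 4-OHT.
3. Alternate 25 minutes at 37°C with 45 minutes at 28.5°C, 16 times, in a thermocycler with the lid heat disabled. This is the essential change and takes about 19 hours. Exchange the drug after the fourth cycle.
4. At about 48 hpf, move the fish to dishes of 10 µM 4-OHT for four hours at 28.5°C, then rinse.
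5. On day three, amplify and sequence head barcodes from individual fish.

Include once-shocked siblings and siblings cycled without drug, which should remain unedited. Extra mortality is not expected, but the schedule rests on little evidence and your mutant may be more fragile, so score survival through day six.

Cycling favors deletions across several targets, and you may find about a fifth of barcodes too short to map. Preserve small products and report that fraction by genotype, because unequal losses could distort the comparison.

Then take the between-fish standard deviation, s, from the cycled pilot and choose the smallest difference that matters, d. For 80% power at a two-sided 5% level, budget roughly 16s²/d² fish per genotype.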